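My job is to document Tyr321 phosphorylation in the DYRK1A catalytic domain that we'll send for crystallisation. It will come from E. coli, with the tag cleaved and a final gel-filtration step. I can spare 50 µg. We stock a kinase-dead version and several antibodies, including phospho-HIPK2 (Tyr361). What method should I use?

I need evidence about a single position, and my only negative control abolishes autophosphorylation everywhere. Losing a signal when all its possible sources vanish doesn't identify the source. If I simply blotted our batch beside the dead version, phosphate on other tyrosines could pass for a modified activation loop.

That risk is real with the HIPK2 antibody. Although its epitope is similar and others use it for Tyr321, it also binds bacterially made Y321F, probably at other autophosphorylated tyrosines. That blot would justify only the words "tyrosine autophosphorylation".

I'll express Y321F alongside wild type and kinase-dead, and test our other antibodies on all three, normalising to total DYRK1A. A usable one must lose its signal on Y321F while a general phosphotyrosine antibody still detects that mutant. Failing that, part of my 50 µg goes for tandem mass spectrometry to locate the phosphate.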